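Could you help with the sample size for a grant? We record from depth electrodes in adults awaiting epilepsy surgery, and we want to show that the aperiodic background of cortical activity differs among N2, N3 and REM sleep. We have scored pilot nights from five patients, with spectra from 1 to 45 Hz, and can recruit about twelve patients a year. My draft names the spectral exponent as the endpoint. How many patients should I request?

Most people would take the large stage differences in straight-line slope as their effect size. But these spectra bend, and a lower bend steepens a fitted line by itself. Once the bend is modelled, expect nearly equal exponents in N2, N3 and REM, so your endpoint could need hundreds of patients.

Power the grant on knee frequency instead.

1. Fit the pilot spectra with peaks plus log10 P = b − log10(k + f^χ). Calculate the knee, k^(1/χ), and flag values outside 1–45 Hz.
2. Make N3 versus N2 and N3 versus REM primary, predicting a much lower knee in N3. REM versus N2 is smaller and uncertain.
3. Plan conservatively. The N3 effects may approach two standard deviations across regions, but that evidence is exploratory, so check how your patients' paired differences vary.
4. For 80% power at two-sided α = 0.025, use n ≈ (3.08/d)² + 3, where d is the mean paired difference divided by its standard deviation. Assuming d = 0.8 gives 18 patients with usable data.

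Keep χ as a secondary equivalence test with a prespecified margin, which may need more patients.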